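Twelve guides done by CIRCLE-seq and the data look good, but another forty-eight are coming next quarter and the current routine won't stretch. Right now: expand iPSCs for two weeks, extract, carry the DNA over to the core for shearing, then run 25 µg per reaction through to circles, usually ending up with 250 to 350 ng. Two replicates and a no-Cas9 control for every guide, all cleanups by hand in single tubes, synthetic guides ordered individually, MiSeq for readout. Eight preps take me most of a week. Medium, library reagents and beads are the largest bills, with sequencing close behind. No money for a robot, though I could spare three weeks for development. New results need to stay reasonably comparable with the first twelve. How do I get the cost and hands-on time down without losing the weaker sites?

I'd spend the three weeks replacing the shearing step. One route is CHANGE-seq, the tagmentation-based successor to CIRCLE-seq. It needs roughly 5 µg per reaction, drops the trip to the core and several enzyme and cleanup steps, and runs well by hand in plates. It requires Tn5 loaded with the custom circularization adapter, so order both before the clock starts.

The smaller change is to keep CIRCLE-seq but fragment enzymatically to 300 bp (KAPA HyperPlus, for example, with EDTA-free DNA). Circle yield can depend heavily on fragmentation, so about 4 µg may give your 250 ng. It saves fewer steps, and both the gain and weak-site sensitivity need checking.

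Use week one to titrate both and check circle yield. In week two, take whichever saves you more and rerun three of your original guides in duplicate, spanning clean to promiscuous, and in week three sequence and compare them at matched depth. Switch if it recovers your weak sites about as well as one old replicate recovers the other's. Expect read counts and rankings to shift somewhat.

These changes pay off with any method:

- Bank DNA from one large expansion of the same iPSC line, sized from your pilot yield. At 5 µg each, ninety-six reactions plus controls and repeats need roughly 600 to 700 µg, against about 3.6 mg on your current routine.
- Make circles in bulk, pool them, and run one no-Cas9 control per batch, since it doesn't depend on the guide. That removes nearly a third of your libraries.
- Use a plate magnet and multichannel for 16 to 24 samples at a time. Homemade SPRI beads are much cheaper, but calibrate each batch with a ladder.
- Order all the guides in one plate at the smallest scale, keeping the same supplier and modifications.
- Pool libraries on a NextSeq or shared NovaSeq lane with unique dual indexes, keeping 150 bp paired reads and at least your present depth.

Keep both replicates and your current RNP concentration, because weak sites are the first casualties of cutting either.

If the comparison disappoints, stay with your current protocol, have the whole DNA bank sheared in one or two visits, and take the savings above. Either way, include one original guide in each batch to catch drift.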